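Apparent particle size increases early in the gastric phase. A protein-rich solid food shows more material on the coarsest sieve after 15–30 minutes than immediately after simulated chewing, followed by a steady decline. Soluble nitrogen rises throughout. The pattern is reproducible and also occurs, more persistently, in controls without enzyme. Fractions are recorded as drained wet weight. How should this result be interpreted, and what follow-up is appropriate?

The likeliest explanation is that the particles swell with gastric fluid while digestion is already under way. As the pH falls below the isoelectric region, proteins gain positive charge and the matrix takes up water. Pieces become heavier, and some that previously passed the sieve are now retained. Pepsin eventually erodes them faster than they swell, which explains both the decline and the more persistent rise without enzyme. Increasing soluble nitrogen is consistent with this, although it includes leached protein as well as hydrolysis products.

Clumping is the next possibility, because fragments can stick together through salivary mucin or as the pH passes through the isoelectric region. Sticky protein gel fragments can stay clumped under gentle mixing, so the decline could partly be clumps separating. A third possibility is that softened material blinds the mesh and traps liquid and fines. Drained wet weight cannot distinguish these, so for now report an increase in retained wet mass.

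The quickest test is to repeat the run with separate tubes at 0, 15, 30, 60 and 120 minutes, in triplicate, with and without pepsin. Standardise rinsing and drainage, weigh each fraction wet, then dry it to constant weight at 105 °C. Express the results as a percentage of starting dry matter, and record the pH.

If wet weight rises while dry mass stays level or falls, water uptake is the explanation, and you should use dry mass to describe breakdown. If coarse dry mass also rises, solids have moved up from the finer fractions. Resieve a parallel sample gently under liquid with a smaller load. An excess that disappears points to loose clumps or blinding, whereas one that persists suggests firm aggregates or particles that have swollen past the aperture. To look for clumps, photograph a spare digest undiluted in its own fluid before dispersing it, since dilution and rinsing can break them up. Pieces that move together when you tilt the dish, then disperse into fragments smaller than the aperture, suggest clumping.

If that remains ambiguous, photograph a few cut pieces individually in enzyme-free gastric fluid over an hour, which measures swelling without clumping. Include a time-zero sample dipped briefly in gastric fluid too, so that simple wetting is not counted as swelling.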